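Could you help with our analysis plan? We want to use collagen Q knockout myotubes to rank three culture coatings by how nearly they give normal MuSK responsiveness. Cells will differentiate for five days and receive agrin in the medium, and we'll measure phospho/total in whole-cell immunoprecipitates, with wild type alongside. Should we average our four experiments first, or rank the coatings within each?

Before choosing, look at what you would be averaging. Your denominator combines material that can respond with material that cannot, and an inert share can make quite different conditions look alike. Enzyme treatments in Fabry mice pose this problem: some forms of the stored kidney lipid barely fall, for unknown reasons, so summing all forms squeezes the treatments together.

Your inert share is internal MuSK, beyond agrin's reach, and its size isn't even fixed. On limited evidence, losing collagen Q leaves total MuSK steady but cuts the surface pool by roughly two fifths, while phosphorylation per surface receptor rises. A coating that does nothing could therefore score as nearly normal, however you average.

Add unstimulated dishes for every coating and for wild type to each experiment. Label them intact with membrane-impermeable biotin, quench, lyse and collect on streptavidin. Measure surface MuSK against transferrin receptor (S), checking that this control is stable, and total MuSK in the input (T). Express these and vehicle-subtracted phospho/total (R) relative to that experiment's wild type. Compute R × T/S, and only then average. Rank the coatings by how closely both S and this per-surface index approach one, and report R with them.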